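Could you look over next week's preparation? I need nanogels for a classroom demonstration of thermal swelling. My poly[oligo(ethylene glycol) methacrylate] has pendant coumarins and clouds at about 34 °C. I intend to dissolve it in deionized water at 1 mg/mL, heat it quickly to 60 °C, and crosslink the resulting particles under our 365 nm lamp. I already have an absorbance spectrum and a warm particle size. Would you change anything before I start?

Keep your aqueous procedure. Dripping a tetrahydrofuran premix into hot water matters when pendant acrylates must react with a free dithiol and amine, which collapsing chains may leave in the surrounding water. Your coumarins dimerize with each other and travel into the particles as part of the polymer, so nothing needs delivering.

Heat the solution, irradiate it while hot, and follow the falling coumarin absorbance near 320 nm. Finish with the usual light scattering check, confirming that the particles swell at 20 °C and contract when warmed again.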